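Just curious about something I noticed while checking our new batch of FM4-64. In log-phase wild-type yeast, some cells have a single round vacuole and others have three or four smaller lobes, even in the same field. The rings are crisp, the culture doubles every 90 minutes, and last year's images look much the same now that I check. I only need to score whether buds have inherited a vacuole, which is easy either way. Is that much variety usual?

Yes, that is entirely usual. Log-phase wild-type cells typically have anywhere from one to about five vacuole lobes. Vacuoles continually fuse and divide, so an asynchronous culture shows a mixture in every field. The balance shifts with strain and conditions, with stationary phase or a rinse in water favouring one large vacuole and high salt favouring several small ones.

Crisp rings, a 90-minute doubling time and the match to last year's images all say that the cells and the new dye are fine. Carry on scoring, counting a bud as positive whether it has one labelled lobe or several.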